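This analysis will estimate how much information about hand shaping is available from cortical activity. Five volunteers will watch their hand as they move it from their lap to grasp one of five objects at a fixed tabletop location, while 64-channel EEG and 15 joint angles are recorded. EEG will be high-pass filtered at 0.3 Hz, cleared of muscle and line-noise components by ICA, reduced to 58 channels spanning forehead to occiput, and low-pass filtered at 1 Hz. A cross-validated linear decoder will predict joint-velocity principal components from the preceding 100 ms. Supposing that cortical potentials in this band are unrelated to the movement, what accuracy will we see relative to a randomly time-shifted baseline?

If the cortex contributes nothing, I'd initially expect chance performance, but I should follow what the volunteer does during a trial. Her hand rests in her lap, and she looks at it. As it travels to the table and opens, her eyes follow or jump ahead, then hold while the fingers close. Because the object's location is fixed, much the same gaze shift occurs at the same phase of every grasp.

Each eye is an electrical dipole, so rotating it changes the scalp potential. I'd roughly estimate tens to a hundred or more microvolts at the forehead for this gaze shift, compared with a few microvolts for slow cortical signals. It unfolds over a second or two, placing much of it within 0.3–1 Hz. The ICA step removes muscle and line noise, but no ocular components, and the forehead channels remain. Head movement could reduce the eye rotation, but is unlikely to abolish it and may add its own task-locked artefact.

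Would the controls absorb this? Cross-validation won't, because the relationship recurs in held-out trials. Random time shifts break the alignment between eyes and hand, so the baseline loses precisely the signal that helps the decoder.

I therefore expect accuracy clearly above the near-zero shifted baseline even with no cortical contribution, perhaps a correlation of roughly 0.3 to 0.6 for the leading component. To estimate cortical information, I'd record EOG, remove ocular components, check that EEG adds to an EOG-only decoder, and repeat the task with fixed gaze.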